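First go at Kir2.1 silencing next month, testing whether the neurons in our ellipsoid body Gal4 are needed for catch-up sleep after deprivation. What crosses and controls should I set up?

I'd restrict Kir2.1 to adults with tub-Gal80ts, so that a missing rebound can't be blamed on development. Ideally, backcross everything to one background for five generations. If time is short, use the same background strain in both control crosses.

1. Cross virgins carrying UAS-Kir2.1 and tub-Gal80ts to Gal4 males for the experimental flies. Cross the same virgins to background males, and background virgins to Gal4 males, for the two controls. For a Janelia driver, empty Gal4 crossed to the effector is a better effector control.

2. Raise them at 18°C, allowing about three weeks, so start collecting virgins now. Use one sex with consistent mating status, aiming for 32 flies per genotype and treatment, in three independent runs.

3. Shift young adults to 30°C for two days, then record baseline, deprivation and recovery at 29°C. Heat alters sleep, so all genotypes need the same schedule. Siblings kept at 18°C make a useful uninduced control.

4. Split each genotype into deprived and undisturbed groups, keeping the latter away from vibration. After two baseline days, shake from ZT12 to ZT24, for about two seconds at random within every 20 seconds, then record for at least 24 hours.

5. Include only flies that lost at least 90% of their night sleep, and report exclusions by genotype. Measure extra sleep over the first 6 and 24 hours against each fly's baseline, corrected for drift in the undisturbed group. Give both minutes gained and the fraction of lost sleep recovered.

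You want less rebound than in both controls, tested as a genotype by deprivation interaction. Check baseline sleep and waking activity too, since short sleepers have less to lose and long sleepers have little room to gain.

Pilot the shaker on controls at 29°C first, because a high siesta can hide rebound, especially in males. If it does, try females, or constitutive Kir2.1 at 25°C, accepting the developmental caveat. With GFP-tagged Kir2.1, stain a few brains to confirm induction.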